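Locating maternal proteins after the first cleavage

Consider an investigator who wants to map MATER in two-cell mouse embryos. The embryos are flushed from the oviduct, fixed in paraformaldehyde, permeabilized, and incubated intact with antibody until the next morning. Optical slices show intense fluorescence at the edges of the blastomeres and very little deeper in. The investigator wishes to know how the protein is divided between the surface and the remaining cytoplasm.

Most workers would first add detergent or lengthen the incubation to reach the center. Neither is likely to help, because this pattern depends chiefly on elapsed time. Even a night in antibody-free buffer before staining can produce it, possibly because incompletely fixed lattice proteins redistribute.

The remedy is prompt, brief staining. Fresh embryos receive 30 minutes in 4% paraformaldehyde, a wash, and 30 minutes in 0.5% Triton X-100. Three five-minute washes in PBS with 1% BSA and 0.5% normal serum follow. Primary and secondary antibodies are then applied for one hour each at room temperature, with washing after each, and the embryos are mounted that day.

Signal should now extend throughout the cytoplasm. A gentle apical gradient may be real, as lattices are denser there, but requires confirmation in sections. Support for this approach is limited and inconsistent between laboratories, so it should be checked against embryos held overnight before staining. Mean cortical intensity divided by mean non-nuclear interior intensity, measured in unsaturated equatorial slices, rises with waiting when the artifact is present.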